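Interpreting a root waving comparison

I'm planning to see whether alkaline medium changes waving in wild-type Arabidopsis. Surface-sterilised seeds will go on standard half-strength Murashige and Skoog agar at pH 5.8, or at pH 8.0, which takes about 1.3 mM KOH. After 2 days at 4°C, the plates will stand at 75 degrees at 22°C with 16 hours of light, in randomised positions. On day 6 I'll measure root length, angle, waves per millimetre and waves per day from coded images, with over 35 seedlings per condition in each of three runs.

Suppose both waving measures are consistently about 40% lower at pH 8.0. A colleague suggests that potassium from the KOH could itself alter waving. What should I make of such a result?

I'd start with how much potassium is already there. Half-strength MS contains about 9.4 mM potassium nitrate and 0.6 mM potassium phosphate, so roughly 10 mM in total. Adding 1.3 mM KOH raises that by about 13%, and the difference is a little smaller if the control also needs some KOH. Potassium supply can affect root growth and direction, but both media are far above deficiency and far below salt stress, and the osmotic change is only a few milliosmoles at most. Waving would have to be extraordinarily sensitive within this comfortable range for that increment to cut it by 40%, so I find the suggestion unlikely.

Next I wonder whether slower growth could mimic reduced waving. If roots simply elongated more slowly while oscillating at the same rate, waves per day would hold and waves per millimetre would rise. If they kept the same wavelength, waves per day would fall but waves per millimetre would hold. Neither matches the result. Indeed, equal proportional falls in both measures imply a similar elongation rate, which the length measurements can confirm.

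I also consider what pH 8.0 means in these plates. MS is weakly buffered, so carbon dioxide and root activity will pull the pH down, while alkalinity makes iron and phosphate less available. Drift would tend to shrink the contrast, and the solubility changes are part of what an alkaline medium does. They limit claims about the mechanism or the exact pH at the root, and a surface pH reading on day 6 would help describe the exposure.

I would conclude that medium adjusted to pH 8.0 reduces root waving by about 40% under these conditions, and that the added potassium is very unlikely to explain it. A pH 5.8 plate with 1.3 mM KCl would answer the colleague directly, and I'd expect it to look like the control, but the conclusion needn't wait for it.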